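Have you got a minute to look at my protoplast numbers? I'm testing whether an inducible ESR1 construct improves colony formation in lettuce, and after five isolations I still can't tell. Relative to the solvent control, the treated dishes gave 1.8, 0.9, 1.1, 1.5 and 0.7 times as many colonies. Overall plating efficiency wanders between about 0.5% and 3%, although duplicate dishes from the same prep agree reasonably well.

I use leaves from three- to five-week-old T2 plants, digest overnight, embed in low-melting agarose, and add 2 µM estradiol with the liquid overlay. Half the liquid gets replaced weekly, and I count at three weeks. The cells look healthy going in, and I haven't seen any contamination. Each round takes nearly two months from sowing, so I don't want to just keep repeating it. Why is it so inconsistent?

My best bet is variation in the donor plants, since duplicates agree while preps don't. Leaf age strongly affects protoplast division, and T2 plants may differ in transgene dosage or silencing. Your ratios also fit ESR1 having little effect, or leaky expression already boosting your solvent controls.

Before sowing again, treat leaf pieces from individual plants, including wild type, overnight with estradiol or solvent and measure ESR1 transcript. Choose a homozygous family that induces well from a low baseline, then fix plant age, leaf position, digestion time and plating density. Include estradiol in every feed if you don't already, or each change halves it.

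Run four to six independent preps from one sowing, splitting each between solvent, 0.1 and 2 µM estradiol and checking induction in an aliquot. Compare with identically treated wild type at every dose, including zero, to catch any benefit from leakage. Score divisions at day seven for an early answer. If induction is good and nothing beats wild type, any benefit is probably small, though inducing just before the first divisions might work better.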